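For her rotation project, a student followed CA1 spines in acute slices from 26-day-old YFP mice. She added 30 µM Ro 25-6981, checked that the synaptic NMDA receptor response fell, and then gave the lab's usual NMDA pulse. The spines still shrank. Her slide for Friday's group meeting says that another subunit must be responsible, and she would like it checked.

Switch to an antagonist that competes at the GluN2B glutamate site. Apply 2 µM conantokin-G from 40 minutes before recording through the final image, and compare spine volume against vehicle at 50–60 minutes after the pulse.

The slide's inference fails because shrinkage is triggered by agonist binding to GluN2B and needs no current. An allosteric inhibitor like Ro 25-6981 can halve the electrical response while spines shrink normally. If the peptide prevents most shrinkage, GluN2B is implicated, though its imperfectly known selectivity makes genetic confirmation worthwhile.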